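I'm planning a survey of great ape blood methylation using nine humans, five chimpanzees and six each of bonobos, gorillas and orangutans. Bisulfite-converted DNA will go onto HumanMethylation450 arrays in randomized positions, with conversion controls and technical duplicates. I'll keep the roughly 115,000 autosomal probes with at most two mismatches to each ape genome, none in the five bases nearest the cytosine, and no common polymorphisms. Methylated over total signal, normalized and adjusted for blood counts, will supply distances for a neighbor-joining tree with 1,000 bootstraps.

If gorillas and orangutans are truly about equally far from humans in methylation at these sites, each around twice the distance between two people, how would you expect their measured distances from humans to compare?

The asymmetry to consider is that human-designed probes fit orangutan DNA less well, which could make sequence divergence look like methylation divergence. At roughly 1.7% divergence for gorillas and 3.2% for orangutans, a 50-base probe averages about 0.8 and 1.6 mismatches. Your filter reduces that to roughly 0.7 and 1.1, so orangutans carry only about 0.4 extra mismatches per probe, away from the end where extension is most sensitive.

Those mismatches can dim a probe, but they generally dim the methylated and unmethylated signals together. Halving signals of 6,000 and 2,000 still gives 0.75. This cancellation weakens near background, or where a mismatch affects the two forms unequally, so some error will remain.

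As a rough scale, suppose two people differ by 0.05 per site in root-mean-square terms, putting both apes at 0.10. An independent error of 0.03 per mismatch adds in quadrature, giving about 0.103 for gorillas and 0.105 for orangutans. To put orangutans even 10% farther away, the error would need to be around 0.09 per mismatch across the set. Individual probes may behave that badly, but it is unlikely to be typical of long probes with one or two distal mismatches.

Loss of the target CpG would be more serious, because a C-to-T substitution reads as unmethylated and the ratio cannot cancel it. However, excluding mismatches at and immediately around the CpG removes that route.

I would therefore expect gorillas and orangutans to come out about equally far from humans, each around twice the distance between two people. Any orangutan excess from hybridization is likely to be only a few percent, far short of the nearly twofold difference in sequence divergence. Recalculating the distances on probes that match every species perfectly would show the size of that residual without any new arrays.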